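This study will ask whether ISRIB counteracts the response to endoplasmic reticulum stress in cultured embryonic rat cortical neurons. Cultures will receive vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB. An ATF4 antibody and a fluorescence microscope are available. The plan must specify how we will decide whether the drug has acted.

We will analyze two outcomes in separate sister wells: neuronal protein synthesis, by homopropargylglycine labeling after five hours, and nuclear ATF4 in MAP2-positive cells at six hours. ATF4 alone could give a false negative, because under these conditions ISRIB partly restores translation while leaving ATF4 induction nearly intact, whereas a PERK inhibitor suppresses it. Since results differ between laboratories, we will establish our cultures' response by comparing both stressed groups against vehicle on each outcome. Even partial recovery of translation will be scored as drug activity, whether or not ATF4 falls.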